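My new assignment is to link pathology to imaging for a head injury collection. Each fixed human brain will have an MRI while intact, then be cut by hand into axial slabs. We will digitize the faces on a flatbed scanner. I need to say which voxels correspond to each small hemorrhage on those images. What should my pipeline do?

The glass will make every face look flat, but that tells me nothing about where the tissue lay during MRI. Hand-cut coronal faces generally match curved surfaces in the scan. If mine do too, picking a plane and warping within it will leave me reading the wrong depth. Performance on axial cuts isn't established, so I must check it here.

I'll strip backgrounds, mask damage and make grayscale images at MRI resolution. My cost will be the summed Euclidean distance between modality independent neighborhood descriptors. From a manual start, I'll fit a rigid pose, a 3D affine and then in-plane shifts at about 32 evenly spread control points.

The essential stage comes last, when I optimize in-plane and through-plane shifts together. Coronal fits sometimes need 6.5 mm in depth, so I won't treat that as a cap.

At each stage I'll compare gray-white overlays left, right and centrally, and look for implausible stretching in the Jacobian. For leftover local errors I'll try separate hemisphere fits, blend and look again, though evidence for that is scant. If the bilateral 3D fit passes, I'll use it.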